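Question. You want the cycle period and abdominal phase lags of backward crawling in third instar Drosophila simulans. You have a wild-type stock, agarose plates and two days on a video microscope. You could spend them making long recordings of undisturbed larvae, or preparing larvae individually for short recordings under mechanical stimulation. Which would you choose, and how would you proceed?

Model answer. Both measurements depend on unbroken trains of cycles. Watching for longer collects more episodes of a fleeting behaviour, but does not lengthen the typical episode. In D. melanogaster, spontaneous retreats are scarce and mostly end within two waves. If its close relative is similar, two days could yield almost nothing to analyse.

I would choose stimulation, in a form that stays with the animal. In D. melanogaster, one filament of dental floss left knotted around the thorax evokes 3–10 backward waves per bout. The reason is unknown, so its effect in D. simulans needs checking.

I would tie a few larvae tightly enough to indent but not cut them, wait 30 seconds, and film for two minutes alongside untied animals. If the tied ones give straight runs of three or more waves, I would tie the rest.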